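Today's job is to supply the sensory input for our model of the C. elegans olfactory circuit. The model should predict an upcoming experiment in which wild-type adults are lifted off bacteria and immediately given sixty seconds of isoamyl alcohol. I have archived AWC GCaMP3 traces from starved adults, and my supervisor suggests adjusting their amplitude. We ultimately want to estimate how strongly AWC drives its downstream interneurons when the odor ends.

Set the predicted mean AWC removal signal to approximately zero ΔF/F₀. That is my starting point because these animals will have just been eating, which can abolish the detectable response. Shrinking the archived curve would build in a peak that depends on starvation, and every downstream estimate would inherit it. Signals below detection remain possible, so I won't claim the worms cannot smell.

Not every lab finds this dependence. Before fixing the input, I'll request same-session recordings of fed and starved adults, each with buffer-only controls.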